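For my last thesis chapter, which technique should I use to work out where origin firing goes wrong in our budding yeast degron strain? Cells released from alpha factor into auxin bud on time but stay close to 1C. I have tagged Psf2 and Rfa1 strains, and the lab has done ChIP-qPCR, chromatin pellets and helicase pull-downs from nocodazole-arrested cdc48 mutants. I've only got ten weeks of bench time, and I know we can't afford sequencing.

I'd use ChIP-qPCR on a synchronous release, following Mcm2-7, Psf2 and Rfa1. It separates licensing, helicase assembly and unwinding, and your lab already has it working. You will need an Mcm antibody or tagged subunit, so arrange that now.

1. Spend two weeks getting the tags into the degron background and fixing the timing. Add 0.5 to 1 mM auxin 30 to 60 minutes before release, confirm depletion by western, and use the same strain without auxin as your control.
2. Release into 200 mM hydroxyurea, which keeps control forks near early origins. Sample in G1 and at about 30, 45 and 60 minutes, crosslinking with 1% formaldehyde for 15 to 20 minutes. Follow a parallel culture without hydroxyurea by flow cytometry.
3. Amplify ARS305 and ARS607, sites a few kilobases away, and an origin-distant background region. Allow five weeks for three biological replicates, leaving three for follow-up.

Missing Mcm in G1 indicates a problem with licensing or its maintenance. Mcm without Psf2 indicates failed helicase assembly. Psf2 without Rfa1 suggests that the helicase assembles but cannot unwind, as after Mcm10 depletion. If both arrive but never reach the flanking sites, suspect priming or early elongation, and confirm without hydroxyurea. Bear in mind that origins are already licensed in alpha factor, so testing a role in loading itself requires depletion before mitotic exit.

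The best supporting experiment is a Psf2 pull-down from nuclease-treated S phase extracts, blotted for Mcm and Cdc45. It shows whether stable CMG forms, and I'd make it the main approach if the control ChIP shows no enrichment by week four. Chromatin pellets are quicker for checking bulk Mcm loading, but less sensitive for later steps. I'd skip the nocodazole cdc48 version, which reports on helicase left after termination and would cost you time in strain building.

Use Pronase at release if your strain is bar1, because poor synchrony flattens these transient signals.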